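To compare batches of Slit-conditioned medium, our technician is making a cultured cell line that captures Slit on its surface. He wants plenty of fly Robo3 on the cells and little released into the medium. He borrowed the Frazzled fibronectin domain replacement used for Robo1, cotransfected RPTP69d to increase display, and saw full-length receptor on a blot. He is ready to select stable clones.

This construct is unlikely to serve either aim. The replacement protects Robo1, yet cultured cells go on cutting the Robo3 version, and RPTP69d no longer detectably binds it or increases its display. A full-length band reveals neither problem. Before selecting clones, he should locate the cleavage site by mass spectrometry and try short substitutions nearby. Success is not assured, so each needs comparing with wild type for a lower cleaved fraction, less released ectodomain, retained Slit and RPTP69d binding, and a normal RPTP69d-driven rise in surface-to-total receptor.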